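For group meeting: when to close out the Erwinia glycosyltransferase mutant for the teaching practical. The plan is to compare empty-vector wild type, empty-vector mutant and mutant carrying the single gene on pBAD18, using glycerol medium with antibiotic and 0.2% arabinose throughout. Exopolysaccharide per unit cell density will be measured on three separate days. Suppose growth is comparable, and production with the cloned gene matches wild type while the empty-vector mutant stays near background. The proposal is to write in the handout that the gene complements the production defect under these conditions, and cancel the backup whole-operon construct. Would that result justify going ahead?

The claim is that one gene restores production under the stated conditions, so I am looking for a way this result could appear without that being true. Polarity is the reason to have a whole-operon backup. But if the mutation had reduced a required downstream function enough to cause the defect, supplying only the glycosyltransferase should leave production low. Recovery from near background to wild type implies that downstream expression is sufficient here.

Next I consider dosage. A multicopy plasmid with 0.2% arabinose could make considerably more enzyme than the native locus. That would matter for a claim about normal expression levels, but the handout makes no such claim. Glycerol avoids the strong catabolite repression glucose would cause, and the rescue itself would show that expression was adequate.

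Could arabinose inflate the measurement? At 2 g/L it could be a meaningful carbon source, or contribute to a sugar assay through carryover. However, all three strains receive it, and the empty-vector mutant remains near background, so neither effect plausibly accounts for a difference spanning the whole wild-type signal. Vector and antibiotic are matched as well. Comparable growth and normalization to density rule out a simple biomass explanation, and three separate days are reasonable replication for an effect this large.

I am confident that the result would justify the proposal. I would write that the gene complements the production defect under these conditions, cancel the whole-operon construct and close out the mutant for the practical.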